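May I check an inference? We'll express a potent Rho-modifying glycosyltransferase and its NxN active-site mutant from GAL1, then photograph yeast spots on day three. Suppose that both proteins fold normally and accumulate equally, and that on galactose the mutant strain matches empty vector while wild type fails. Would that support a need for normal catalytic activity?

Your control is altered rather than absent, and any function it retains could be amplified by overproduction. That misleads when the remainder is enough to mimic wild type. With these enzymes, galactose can stop even NxN strains, leaving glucose, where wild type can already inhibit, as the informative plate.

In your scenario, though, the induced mutant grows like vector. It may well retain some activity, and the promoter may leak, but neither could manufacture this contrast. Leftover catalysis would only bring the strains closer together. Go ahead and score galactose, counting each fivefold dilution step as roughly a fivefold difference, and report that inhibition depends on normal catalytic activity.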